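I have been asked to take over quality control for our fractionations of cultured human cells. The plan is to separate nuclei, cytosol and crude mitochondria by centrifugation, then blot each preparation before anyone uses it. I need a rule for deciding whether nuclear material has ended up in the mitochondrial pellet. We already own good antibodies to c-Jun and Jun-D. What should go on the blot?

I will judge nuclear contamination with histone H3 and keep both Jun antibodies off the purity panel. In some cultured human cells, c-Jun and Jun-D reside in mitochondria as well as nuclei, so their bands could have me discarding good material. H3 follows stray chromatin, because mitochondrial DNA is not packaged in histones. I'll load equal protein from all three fractions, identify the mitochondrial one with VDAC1, and pass it when it shows no H3 beside a strong H3 band in the nuclear lane.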